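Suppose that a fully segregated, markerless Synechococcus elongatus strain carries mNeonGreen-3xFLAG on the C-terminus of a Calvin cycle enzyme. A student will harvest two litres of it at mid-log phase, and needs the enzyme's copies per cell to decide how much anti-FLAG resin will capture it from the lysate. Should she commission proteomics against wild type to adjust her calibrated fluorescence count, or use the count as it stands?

The number comes from a protein that has been modified for detection, and such modifications can change how much of it a cell holds. In this species, the tag tends to lower abundance about twofold. Anyone quoting the count as the wild-type level would probably fall short by that factor.

That error arises only when the number is transferred to untagged cells. Here the cells counted are the cells to be lysed, and the molecule counted is the one the resin binds. Any depletion is already reflected in the measurement, and scaling up to wild type would provide resin for protein that isn't in the flask.

She should use the count as it stands, multiply by the number of cells harvested, convert to mass, and size the resin from its stated capacity.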